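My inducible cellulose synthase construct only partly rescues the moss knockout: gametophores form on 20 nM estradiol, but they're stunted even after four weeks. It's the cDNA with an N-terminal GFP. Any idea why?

My best bet is the expression level. Some moss lines are fully induced near 1 nM while others need 1 µM, so 20 nM could be too little or too much. In order of likelihood:

1. Induction is weak, fades over four weeks, or overshoots. Try 0, 0.07, 0.2, 0.4, 1, 20 and 100 nM plus 1 µM, moving tissue to fresh plates weekly. Shoots grow away from the agar, so include a thin liquid overlay containing estradiol.
2. GFP impairs the protein. N-terminal fusions often work for cellulose synthases, but compare an untagged version or lengthen the linker.
3. The promoter driving induction is weak in gametophores. Try independent lines, then fall back on the native promoter.

Run the dose series first, with wild type alongside, and image the GFP. Better growth at higher or lower doses points to expression, bright shoots with no improvement at any dose implicate the fusion, and dark shoots on bright protonemata suggest delivery or the promoter.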